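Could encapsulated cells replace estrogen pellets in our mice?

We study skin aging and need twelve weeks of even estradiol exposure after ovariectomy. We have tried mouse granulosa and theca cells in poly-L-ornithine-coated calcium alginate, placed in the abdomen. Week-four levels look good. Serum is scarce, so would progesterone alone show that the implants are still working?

Best answer: No, give estradiol first claim on your serum. In rats, coated omental capsules can lose part of their estradiol output from roughly day 40-60 with no change in progesterone. Low gonadotropins and healthy explants can be equally misleading.

Whether mice behave this way is uncertain. Even rat results conflict for unexplained reasons, and uncoated subcutaneous beads can hold up for twelve weeks. Validate your own implants before starting the skin work.

Assay estradiol weekly to day 90, staggering mice if blood limits require it. Include intact mice and ovariectomized mice carrying matched empty capsules. Subtract the empty-capsule mean from the treated mean at days 30 and 90, then divide the later difference by the earlier one. You want a ratio near one.

Should estradiol alone sink, look to the gel before blaming luteinization, and stain early and late explants with von Kossa for possible calcification. Strontium gelling is a promising but lightly tested remedy. Pilot its concentration for integrity, viability and secretion, then run it against calcium with everything else unchanged.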